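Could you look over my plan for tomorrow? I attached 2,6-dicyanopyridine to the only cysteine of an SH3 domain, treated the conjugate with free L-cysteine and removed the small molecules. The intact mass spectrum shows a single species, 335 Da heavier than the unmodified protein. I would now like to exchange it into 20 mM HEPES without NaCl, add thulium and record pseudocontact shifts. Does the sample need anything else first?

Free cysteine condenses sluggishly onto protein-bound dicyanopyridine, so dilute or salt-free reactions tend to leave nitriles unconverted. A gain of only 127 or 231 Da would therefore call for another incubation, using 0.5 M cysteine and 300 mM NaCl.

Your gain is 335 Da, which is 127 for the pyridine plus 104 for each of two condensations. Both nitriles have already reacted, and the salt requirement applies only to that reaction. Exchange into your HEPES buffer as planned, titrate to about 0.6 thulium ions per tag and record your spectra.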